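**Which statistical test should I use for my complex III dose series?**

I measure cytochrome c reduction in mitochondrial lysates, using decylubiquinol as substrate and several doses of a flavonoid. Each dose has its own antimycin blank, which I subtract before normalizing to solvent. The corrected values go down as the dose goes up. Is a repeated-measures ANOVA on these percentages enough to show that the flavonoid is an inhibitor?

**Best answer**

No test on those percentages can tell you whether the reaction got slower or the blank got faster. Many flavonoids are redox-active and can react with your substrates. Because that chemistry competes with the enzyme, a blocked cuvette can overstate the background in a working one, even at an identical dose. Imagine a total fixed at 12 and a blank going from 2 to 7. You would report 50% inhibition.

Go back to the unnormalized slopes and put three lines on your main graph: total, blank and total minus blank. For each line, estimate the change from the same lysate's solvent control, with confidence intervals across independent lysates.

A sinking total over a flat blank supports your interpretation. A level total, with a tight interval, over a growing blank points to nonspecific electron transfer. If the lines approach from both sides, you may have both effects.

If the blank grows, omit the lysate and try the flavonoid with each substrate separately, then together. Also check oxygen consumption, because side chemistry can mask real inhibition as well as imitate it.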